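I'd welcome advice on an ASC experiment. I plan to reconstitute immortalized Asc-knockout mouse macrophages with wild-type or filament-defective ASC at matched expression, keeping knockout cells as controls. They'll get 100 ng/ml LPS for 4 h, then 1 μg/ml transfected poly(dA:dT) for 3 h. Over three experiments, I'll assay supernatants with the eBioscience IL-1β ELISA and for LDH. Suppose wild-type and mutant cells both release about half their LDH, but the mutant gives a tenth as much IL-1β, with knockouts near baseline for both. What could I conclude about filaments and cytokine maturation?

If the conclusion proved wrong despite good controls, one suspect would be the ELISA detecting pro-IL-1β spilled by lysis. Knockouts cannot reveal this because they do not lyse. However, wild-type and mutant cells lyse equally, so comparable precursor stores would give comparable spillage. Precursor detection could explain the mutant's residual signal, but would tend to shrink the difference between lines. It would not create a tenfold gap.

The other unseen step is priming. AIM2-driven death does not need LPS, whereas pro-IL-1β production does, so a poorly primed mutant line could die normally and release little cytokine. That would require roughly tenfold less precursor in cells from the same parent given the same LPS. This is unlikely unless the lines are idiosyncratic single clones, and a pro-IL-1β blot of primed lysates would settle it.

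The result would therefore support the conclusion that ASC filament formation is needed for efficient IL-1β maturation and release after AIM2 activation, while being largely dispensable for ASC-dependent lysis at three hours. This fits filaments amplifying caspase-1 activation beyond the level sufficient for pyroptosis. The remaining tenth should not be read as 10% processing; a blot for the 17 kDa form would show cleavage directly.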